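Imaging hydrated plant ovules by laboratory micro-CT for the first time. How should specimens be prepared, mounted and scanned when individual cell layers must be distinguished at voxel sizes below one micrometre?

I'd start with fixed ovules stained with phosphotungstic acid (PTA) and scanned in liquid in a narrow, sealed tube. Contrast and movement will limit you more than voxel size.

Dissect away as much ovary wall as possible and fix overnight in FAA (formalin, acetic acid and ethanol) in a fume hood, using gentle vacuum to remove air. Rinse, then stain in 1% PTA in 70% ethanol, allowing two to three days for small ovules and a week or more for large ones. If they must stay aqueous, use buffered 2.5% glutaraldehyde followed by aqueous PTA, which avoids ethanol shrinkage. Osmium tetroxide at 1% gives stronger membrane contrast, provided your EM facility can handle its toxicity.

Rinse and lightly wedge one ovule in a heat-sealed pipette tip or polyimide tube, ideally under 1 mm across, filled with the same solvent. Aqueous samples can be held in 1% low-melting agarose or just-melted cocoa butter, which prevents drying and sets to give a smooth background. Exclude bubbles and seal both ends.

Wrap the tube in a few snug layers of reflective Mylar, since radiant heat from the nearby source can deform and blur thin layers. The size of the benefit is uncertain, so check by scanning a spare wrapped, then unwrapped. Confirm clearance through a full rotation and let the mount settle in the scanner for an hour.

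Try 40 to 60 kV with little or no filtration, 0.5 to 0.8 µm voxels and 2,000 to 3,000 projections over 360 degrees. Exposures of 5 to 15 seconds are a reasonable start, giving scans of roughly 3 to 13 hours. Use the smallest focal spot and drift correction, and aim for at least five voxels across the thinnest layer. A little extra detector distance can add phase fringes that outline cell walls.

Run a quick scan first. A bright rim with a faint centre calls for longer staining, while doubled edges suggest movement or a wrong centre of rotation. Prepare spares at several staining times, and section one to confirm your layer identifications.

If layers remain indistinct, critical point drying improves contrast considerably, at the cost of hydration and some shrinkage. For unstained ovules, synchrotron phase contrast is better, and for tiny ones such as Arabidopsis, I'd choose clearing and confocal microscopy.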